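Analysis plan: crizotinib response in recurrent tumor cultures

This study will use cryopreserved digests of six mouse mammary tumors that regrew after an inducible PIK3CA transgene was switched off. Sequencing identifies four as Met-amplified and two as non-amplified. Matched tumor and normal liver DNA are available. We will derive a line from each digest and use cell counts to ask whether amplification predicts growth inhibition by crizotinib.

Amplified cells may remain dependent on hepatocyte growth factor (HGF), so testing only in standard medium could conceal sensitivity by leaving controls nearly static.

Cultures will therefore receive 250 ng/mL HGF from initial plating, alongside smaller HGF-free cultures. The inducer-free base will be DMEM, 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Met qPCR, normalized to a reference gene and liver, will compare early passages with tumors. After banking, HGF will be reduced to the minimum that sustains growth and amplification.

Every line will receive vehicle or 500 nM crizotinib, each with and without HGF, for three days. The endpoint is vehicle doublings minus drug doublings at matched HGF, where doublings equal log2(final count/starting count). **Comparisons with non-growing controls will be classed as uninterpretable, never as resistant.** Phospho-Met blots will verify stimulation and inhibition.

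Because support for HGF dependence is limited and inconsistent between laboratories, analysts must check it in each line's two vehicle arms, noting that derivation in HGF may select for it.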